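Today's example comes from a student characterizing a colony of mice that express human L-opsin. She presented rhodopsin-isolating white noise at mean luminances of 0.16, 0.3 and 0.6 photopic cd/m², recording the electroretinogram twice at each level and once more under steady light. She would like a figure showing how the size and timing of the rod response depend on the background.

In these mice, the polarity of the rhodopsin-driven response can depend on the mean light level. At around 2.5 to 10 candelas per square metre, it can look like a cone response turned upside down, with almost the same amplitude. Such traces have to be identified and reported apart from the rod curves, or their dip at 40 milliseconds gets mistaken for a rod trough.

Now look at her backgrounds. The brightest is 0.6. Her whole series lies in the range where we expect the normal rod shape, so ordinary peak picking is the right analysis, and all three levels go in the figure.

Let's walk through it. First, she cross-correlates each recording with rhodopsin excitation to obtain the impulse response. She uses excitation because any single LED might be dimming while that excitation rises. She does the same with the steady-light record, which shows her how large a wiggle noise alone can make.

Second, she correlates her two repeats point by point and averages them if they agree. She should expect the best agreement at the dimmest level.

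Third, she averages the first six milliseconds to get a baseline. She finds the trough near 32 milliseconds, N1, and measures down to it from that baseline. She finds the peak near 60, P1, and measures up to it from N1. Then she finds the late trough, N2, between about 105 and 140, and measures it from baseline again. All latencies count from zero lag.

Finally, she plots those values against luminance. N2 may drop to about a quarter of its starting size, which is expected over this range.

These landmarks come from one laboratory, and others have had mixed results, so check the markers against your own traces as you place them. For her, that completes the job.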